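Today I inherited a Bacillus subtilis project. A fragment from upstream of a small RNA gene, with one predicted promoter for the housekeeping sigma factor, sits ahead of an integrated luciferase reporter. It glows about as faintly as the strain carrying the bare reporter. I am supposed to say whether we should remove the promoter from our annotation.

The light I measure is promoter output plus background, and the insert can affect both. If it dampens transcription arriving from upstream, a real promoter might only bring the glow back to the bare reporter's level, however many wells I read.

So I will rebuild the identical fusion with the −11 adenine of its −10 box changed to thymine, grow the strains together, and take intact minus mutant as the activity. Consistent dimming in the mutant would support the promoter. Until then, the annotation stays, marked unresolved.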